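When testing a fission yeast wtf gene for meiotic drive by crossing intact and deletion strains, it is natural to assume that stocks of shared ancestry carry identical wtf genes. They do not always. Some supposedly isogenic Schizosaccharomyces pombe stocks derived from L972 carry wtf18-2, an allele of the antidote-only paralog wtf18 that arose spontaneously during routine strain building. It suppresses the driver wtf13, whereas reference wtf18 does not. Expect wtf13 in nearly nine tenths of viable spores without wtf18-2, about three quarters when only the driver parent carries it, and about half when both parents do. A strong driver can therefore look inactive.

The wtf18-2 allele protects only the spores that inherit it from the wtf13 poison. It can do so because its last exon, exon 6, matches the driver's, and removing one seven-residue repeat or reverting the C-terminus abolishes suppression. The allele likely arose by gene conversion from wtf13 during a cross, but this isn't proven, and the change could instead have occurred during mitotic growth.

Suppression holds both at the native loci in S. pombe and with transgenes integrated at ade6 in S. kambucha. How often such alleles arise, and whether they affect other natural wtf drivers, isn't established, so don't assume that another driver or a merely re-streaked stock is safe.

Ranking antidote-only paralogs by protein similarity to the driver's poison works for finding candidates, including imperfect matches like wtf18. Sequence alone does not settle whether they suppress, however. Some C-terminal mismatches are tolerated, and S. kambucha wtf18 suppresses an engineered wtf13 with a matching repeat count from ade6 but not from its native locus.

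Before mating, amplify the target and its closest antidote-only paralogs from both actual parents with unique flanking primers, and Sanger-sequence the whole genes. Align them to the reference and the driver, looking for driver-like tracts, repeat counts and C-terminal residues in the last exon. If both parents carry reference alleles, proceed with the usual cross.

Transmission near 50% still doesn't show that a gene is inactive, since reference alleles or unscreened genes could also suppress it. Integrating a copy at ade6 in the divergent isolate S. kambucha, with an empty-vector control, works for revealing wtf13 drive and gives nearly complete transmission.

If either parent carries wtf18-2, delete it so that neither does, which restores wtf13 transmission to nearly nine tenths. Start the same way with other wtf drivers, and remove a suspected suppressor from both parents before judging whether the gene drives.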